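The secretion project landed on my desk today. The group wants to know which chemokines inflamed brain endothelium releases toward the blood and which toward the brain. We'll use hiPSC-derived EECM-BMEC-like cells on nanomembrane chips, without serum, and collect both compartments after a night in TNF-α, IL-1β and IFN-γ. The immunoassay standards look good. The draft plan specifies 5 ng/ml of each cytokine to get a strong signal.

Comparing two compartments only makes sense while a cell layer separates them, and at 5 ng/ml I probably won't have an intact one. This mixture can remove these cells at just 50 to 100 pg/ml each. Most barriers give way around 25 pg/ml, whereas roughly 10 activates them with little leak. Chemokines mixing through holes would look like secretion in both directions.

My first batch therefore goes to dose finding. I'll prepare 0, 1, 10, 25, 50 and 100 pg/ml per cytokine in our collection medium and apply them from above for 18 hours. That side and timing will stay fixed afterward.

In the morning, coverage comes before everything else. I'll go edge to edge in phase contrast while the cells are alive, logging gaps as under or over one cell in size. That way I can't explain them away later as fixation damage.

To catch invisible leaks, I'll run lucifer yellow for 60 minutes. Ps = Ct·V/(Ci·t·A), with Ct the concentration collected, V its volume in ml, Ci the input concentration, t the minutes elapsed and A the membrane area in cm². Coated blank chips give me Pm, and then 1/Pe = 1/Ps − 1/Pm.

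Each chip gets a grade. Tight means Pe at or below 0.6 × 10⁻³ cm/min, leaky extends to 1.5 × 10⁻³, and disrupted lies beyond. My controls should sit around 0.4 × 10⁻³ if those boundaries suit us. Unmeasurable chips stay in the table, since dropping them would hide injury.

Last, I'll verify activation with ICAM-1 relative to that day's controls, with nuclear counts beside it.

I expect to collect at about 10 pg/ml, keeping 25 for any later question about breakdown. The guidance comes from just one line on one platform, and the cell loss is only qualitatively described, so I'll go by my own series and repeat it if we change line or add serum.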